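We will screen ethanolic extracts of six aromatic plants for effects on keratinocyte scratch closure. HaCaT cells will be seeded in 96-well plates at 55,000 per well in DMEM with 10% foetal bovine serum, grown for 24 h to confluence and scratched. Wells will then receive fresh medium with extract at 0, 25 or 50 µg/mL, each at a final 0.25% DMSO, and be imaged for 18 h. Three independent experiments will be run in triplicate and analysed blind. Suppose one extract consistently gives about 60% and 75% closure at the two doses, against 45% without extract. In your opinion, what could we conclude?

Let's follow the extract from plant to image. Drying can lose volatile compounds, and serum proteins and plastic can bind what remains. The cells may therefore see less than the nominal dose, but that limits what we say about potency without creating extra closure. DMSO is the same in every well, so it cannot explain the difference.

Then we follow the cells into the gap, which they can fill by crawling, spreading or dividing. HaCaT cells double roughly daily in serum, so division could contribute over 18 hours. However, controls divide too, and confluence restrains growth. To raise closure from 45% to 75%, about 1.7-fold, by division alone would require a large extra burst in less than one cycle. Movement probably contributes substantially, and either route counts as the closure we set out to screen.

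We can conclude that this extract promotes HaCaT scratch closure under these conditions, by about 15 percentage points at 25 µg/mL and 30 at 50 µg/mL, making it a sound, dose-dependent hit. If we later want to claim migration specifically, we should repeat with division blocked by mitomycin C.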